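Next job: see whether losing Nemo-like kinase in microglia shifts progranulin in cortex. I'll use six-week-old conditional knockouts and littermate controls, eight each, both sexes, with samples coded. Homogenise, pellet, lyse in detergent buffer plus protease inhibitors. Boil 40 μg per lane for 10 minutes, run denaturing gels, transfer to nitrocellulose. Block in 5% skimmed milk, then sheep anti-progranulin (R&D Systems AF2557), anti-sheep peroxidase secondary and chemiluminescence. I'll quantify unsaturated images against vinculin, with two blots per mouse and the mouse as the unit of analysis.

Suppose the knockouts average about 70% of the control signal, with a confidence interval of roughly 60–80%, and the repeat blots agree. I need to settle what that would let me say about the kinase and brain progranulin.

A signal at 70% of control, with an interval of 60–80%, is a clear reduction provided the band measures progranulin proportionally. One possible interference is that anti-sheep secondaries can recognise bovine IgG in milk. This would produce a diffuse haze across lanes of both genotypes, which local background subtraction largely removes. Any uniform remainder would pull the ratio towards 100%, so it would not create this decrease. With a distinct, unsaturated band at roughly 70–90 kDa, it is a minor concern.

The size of the effect also deserves thought, since microglia make up only around 5–10% of cortical cells. If the loss were confined to them, they would have to supply at least 30% of cortical progranulin. However, they express it far more strongly than most neighbouring cells, and they secrete, take up and degrade it, thereby influencing the shared pool. A 30% fall across the tissue is therefore plausible. Vinculin comes from many cell types and would have to rise by about 40% to explain the ratio alone, which is unlikely after a microglial deletion in young mice.

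The result would support saying that deleting Nemo-like kinase in microglia lowers full-length progranulin in cortical lysates by about 30%, with an interval of roughly 20–40%, at six weeks. The microglial kinase thus helps maintain normal cortical progranulin levels. The blot does not identify which cells lose the protein, whether other brain regions behave similarly, or whether the route is altered synthesis, degradation, cleavage to granulins or microglial abundance. Grn mRNA, staining with cell markers, and uptake and turnover assays would address the mechanism, but the cortical finding stands without them.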